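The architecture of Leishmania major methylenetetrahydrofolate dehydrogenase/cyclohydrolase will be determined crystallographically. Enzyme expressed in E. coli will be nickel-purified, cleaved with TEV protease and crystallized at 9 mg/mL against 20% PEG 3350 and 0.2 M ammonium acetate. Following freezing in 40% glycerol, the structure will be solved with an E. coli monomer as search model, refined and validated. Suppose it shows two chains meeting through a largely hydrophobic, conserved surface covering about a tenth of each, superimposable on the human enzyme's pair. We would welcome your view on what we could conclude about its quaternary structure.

Reading an assembly from a crystal works best for soluble, folded proteins that form stable complexes without help from membranes or other partners. It relies on the biological interface surviving purification and standing out from lattice contacts. Your enzyme fits that description well: it belongs to a family of soluble dimers, and removing the tag eliminates one source of artificial contacts.

The main worry is that 9 mg/mL protein, roughly 0.3 mM, together with PEG could push a monomeric enzyme into pairs. Every crystal has contacts, but these are usually small, fairly polar and poorly conserved. A tenth of the surface of a chain of about 300 residues is roughly 1,200 to 1,400 Å², which is beyond most packing contacts and typical of a real dimer. Size alone would not settle it, but your surface is also hydrophobic and conserved, and it reproduces the human arrangement. Accidental packing would have to recreate that geometry in a distantly related protein, which is very unlikely.

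You might also wonder whether molecular replacement imposed the answer. Because you are searching with a monomer, the diffraction data determine where each chain sits, so the pairing is not inherited from the model. The human match is independent support.

You could conclude with confidence that the L. major enzyme is a homodimer with the same subunit arrangement as the human enzyme, and that this is very probably its functional form in solution. Report the buried area per chain, the conserved interface residues and the RMSD for the superimposed dimers, after the usual inspection of symmetry mates for any larger assembly. The structure will not give a dissociation constant or prove that activity requires dimerization. SEC-MALS would provide a direct solution mass if you want one, but the assignment is well supported without it.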